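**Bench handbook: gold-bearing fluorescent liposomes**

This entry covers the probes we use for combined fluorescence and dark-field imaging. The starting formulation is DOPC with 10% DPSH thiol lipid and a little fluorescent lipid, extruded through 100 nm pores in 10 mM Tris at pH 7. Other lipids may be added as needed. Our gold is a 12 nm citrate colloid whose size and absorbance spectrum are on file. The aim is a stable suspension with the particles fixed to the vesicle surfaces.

Most people first stir the two stocks together and trust the thiols. That generally leaves free gold, because DPSH's anionic phosphate keeps citrate particles too far away to bond.

1. Read the vesicles' zeta potential in Tris. A negative value identifies the barrier.
2. If it is negative, remake them with DOPC, DOTAP and DPSH at about 65:25:10 by mass, retaining the dye. **Proceed only when the reading is positive**, because attraction brings the gold to the sulfur.
3. Pipette 100 µL of liposomes (3 mg/mL) into 220 µL of stirring colloid (about 1 mM gold atoms). Stir for two hours at room temperature to allow attachment.
4. Repeat at other ratios, since this recipe is only a starting point. Choose the heaviest loading that stays dispersed.
5. Compare with both stocks, because no single signal suffices. Expect one size peak, polydispersity around 0.2 or less, a Z-average 15–45 nm larger, and a less positive zeta potential. After subtracting the liposome spectrum, expect a plasmon redshift near 10 nm.
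6. Run DPSH-free vesicles before calling the attachment covalent, because DOTAP alone can hold gold.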